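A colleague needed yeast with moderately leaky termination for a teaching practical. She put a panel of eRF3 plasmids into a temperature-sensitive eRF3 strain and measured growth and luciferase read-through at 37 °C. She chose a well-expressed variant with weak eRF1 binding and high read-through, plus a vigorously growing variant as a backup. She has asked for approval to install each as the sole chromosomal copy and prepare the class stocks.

Approving these choices now could give the class a strain that is hardly leaky at all. The variants were ranked in cells that may still contain inactive eRF3, but will be used in cells without it. If that protein occupies eRF1, it can shut out a weak binder and inflate its read-through. Picking the highest reading may thus select the poorest competitor. Good expression is no safeguard, and running the practical at 37 °C would not recreate the missing competitor.

The backup is also unproven. With proteins that form dimers or larger assemblies, resident subunits can help a variant that could not support life by itself.

Before building the strains, she should redo the selection.

1. Shuffle the existing plasmids into an eRF3 deletion strain, and use a blot that distinguishes the proteins to establish that the covering copy has disappeared. Drop variants that cannot sustain growth.
2. Include wild type and, if available, a partly defective variant that binds eRF1 normally. The latter should keep roughly its earlier score.
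3. Measure growth and read-through at both the classroom temperature and 37 °C. Divide the stop reporter's firefly/Renilla ratio by the sense reporter's ratio and multiply by 100.
4. Compare the old and new hosts at 37 °C, so that relief from heat is not mistaken for relief from competition. If only weak binders improve, reintroduce the temperature-sensitive protein and look for the defect to return.
5. Choose both class variants from the deletion-host values at the classroom temperature. Leakiness that survives removal of the resident is a property of the variant.

Her ranking may hold, since labs do not consistently see the same bias, but she has to check it directly. No standard correction can be applied to her current numbers, which should be labeled as specific to the temperature-sensitive background and possibly affected by competition.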